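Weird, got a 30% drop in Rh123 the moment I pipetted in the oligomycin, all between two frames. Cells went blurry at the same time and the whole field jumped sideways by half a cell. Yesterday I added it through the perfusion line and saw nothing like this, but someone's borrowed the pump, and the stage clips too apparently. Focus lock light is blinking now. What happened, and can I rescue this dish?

You almost certainly nudged the unclipped dish while pipetting, knocking it out of focus and tripping the focus lock. A real oligomycin response develops over tens of seconds to minutes and wouldn't move the field.

The cells are probably fine, so try this now:

- Secure the dish with tape or putty, and check the immersion contact if you're using oil or water.
- Find the same cells in dim transmitted light, refocus and re-engage the lock.
- Resume recording with the same settings and note the frame of the jump.
- Once the signal settles, gently add your usual FCCP. A brisk rise in quench mode shows that the cells still respond.

You can correct the sideways shift by registering the images or moving your regions, but exclude the blurred frames. Comparing the refocused signal with baseline gives only a rough oligomycin response, and you can't repeat the addition because it doesn't readily wash out. If you need that number, use a fresh dish.

For that one, fix the dish down before the baseline and add warm, prediluted drug, say 100 µL at 10 times the final concentration into 900 µL, slowly and without touching the rim. Try buffer alone first to check that the trace stays flat.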